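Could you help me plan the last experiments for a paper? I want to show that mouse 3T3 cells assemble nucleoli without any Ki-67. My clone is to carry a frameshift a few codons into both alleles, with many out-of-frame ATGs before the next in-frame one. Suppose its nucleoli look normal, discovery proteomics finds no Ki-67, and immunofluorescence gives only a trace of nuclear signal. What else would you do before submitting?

Your claim depends on having a verified null, and this clone has not yet qualified. When Ki-67 mRNA escapes decay, a start-site mutant can still make a little protein from it. Translation may start downstream, or a noncanonical start or alternative transcript may bypass the edit. Neither the intervening ATGs nor the missing peptides exclude residual protein. I would proceed as follows.

1. Measure the mRNA by qRT-PCR, and stain with an antibody against an epitope downstream of the frameshift. Persistent message makes residual protein plausible.
2. Keep the trace signal as unresolved. Subtract only independently measured background, never the clone's own signal. A coverslip without primary antibody cannot reveal that antibody's cross-reactions.
3. Give mutant and wild-type cells two independent siRNAs and a control siRNA, each separately. Confirm knockdown, allow for protein turnover, and image identically. A fall with both siRNAs indicates residual protein. Signal that persists while wild-type staining clears is probably background. Poor knockdown is inconclusive.
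4. If the signal falls or stays unresolved, build an independent null. One workable recipe uses two TALEN pairs, cutting at the start codon and just past the stop codon, with a GFP knock-in construct carrying homology arms. Enrich with a co-transfected hygromycin-resistance reporter of nuclease activity, and screen about a hundred clones.
5. Verify the null's transcript, protein and locus, because an intended deletion can be a rearrangement. Inspect overexposed images of the cells that are normally brightest.
6. Stain all three lines together. With mutant, null and wild-type intensities M, N and W in the linear range, try (M − N)/(W − N) as a first estimate of the residual fraction.

If you submit now, describe the clone as strongly depleted. To say that nucleoli form without Ki-67, repeat the assembly experiment in the verified null.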